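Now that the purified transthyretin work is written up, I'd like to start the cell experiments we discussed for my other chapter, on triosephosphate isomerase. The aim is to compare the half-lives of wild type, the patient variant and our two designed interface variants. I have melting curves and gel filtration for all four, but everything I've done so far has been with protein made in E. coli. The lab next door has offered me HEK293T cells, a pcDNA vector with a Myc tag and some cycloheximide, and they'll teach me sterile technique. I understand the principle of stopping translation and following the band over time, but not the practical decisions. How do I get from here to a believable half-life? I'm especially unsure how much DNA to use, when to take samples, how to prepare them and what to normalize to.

Start with a pilot of wild type and your least stable variant.

- Transfect six-well plates at 70% confluence with about 0.5 µg DNA per well, since heavy overexpression distorts turnover. Next day, pool and split each transfection into one well per timepoint.
- At 48 hours, add 50 µg/mL cycloheximide and harvest at 0, 2, 4, 8, 12 and 24 hours.
- Lyse in cold RIPA with protease inhibitors, spin and blot 10 to 20 µg for Myc. Check pellets, because aggregation mimics degradation. Interface variants that fold well when purified may still turn insoluble when overexpressed, so compare pellet and supernatant for all four at time zero. If much is insoluble, try less DNA and chase using whole-cell SDS lysates.
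- Normalize unsaturated bands to total protein stain, then time zero. Endogenous c-Myc should disappear quickly, confirming the block.

Then adjust the timepoints, run all four in three independent transfections and fit exponential decays. If wild type barely falls, report "over 24 hours", as longer chases are toxic, or use pulsed SILAC.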